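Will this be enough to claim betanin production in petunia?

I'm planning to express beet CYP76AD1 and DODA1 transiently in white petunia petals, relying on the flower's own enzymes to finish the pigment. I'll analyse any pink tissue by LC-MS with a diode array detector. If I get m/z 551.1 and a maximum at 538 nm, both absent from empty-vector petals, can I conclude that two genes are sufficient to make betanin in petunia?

That would show that you made a betacyanin, but it wouldn't establish which one. Betanin is the 5-O-glucoside of betanidin, and its 6-O isomer, gomphrenin I, gives both of the readings you describe. An empty-vector control can't distinguish them.

This is a practical risk. When Nicotiana benthamiana leaves transiently express your two genes without an added glucosyltransferase, the little betacyanin they accumulate is mainly gomphrenin I, probably because a host enzyme attaches glucose at position 6. Betanin appears in traces at most. Petunia may behave differently, so let your own chromatography decide.

1. Get standards of both betanin and gomphrenin I. This is the most important change, because a match to betanin alone means little if your column runs the isomers together.
2. Alongside your two-gene petals, infiltrate a set that also receives the betanidin 5-O-glucosyltransferase Db5GT. That complete pathway gives mainly betanin in N. benthamiana leaves and tomato fruit. Start from the leaf conditions, with 35S-driven genes and Agrobacterium diluted to OD600 0.2.
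3. Set up an RP18 column at 0.6 ml/min, running 2–22% acetonitrile in 0.1% formic acid over 20 minutes. Confirm that the standards give separate peaks.
4. Inject both petal extracts in the same session, and assign the peaks by retention time together with mass and absorbance.

If the two-gene peak matches betanin and is resolved from gomphrenin I, you have your conclusion. If it matches gomphrenin I, report that compound, and look to the Db5GT petals as your first route to betanin. Order both standards before you infiltrate.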